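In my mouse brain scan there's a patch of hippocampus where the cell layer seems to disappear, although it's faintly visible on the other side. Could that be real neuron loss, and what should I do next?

It could be, but unless your model should injure the hippocampus, I'd suspect weak contrast first, especially as the layer is only faint on the other side. Assuming this is micro-CT, these are the possibilities, likeliest first:

- Uneven staining or wax infiltration can hide the layer. Neighbouring structures will look washed out too, and longer staining or re-embedding may help.
- An oblique slice or coarse voxels can blur it away. Align both hemispheres, inspect all three planes and average a few adjacent slices.
- A scan artefact can obscure it. Look for rings or streaks, and rescan with the brain repositioned to see whether the patch moves.
- Real loss is more convincing if the gap follows a subfield such as CA1, persists through many slices and has well-defined anatomy around it. It becomes much likelier after ischaemia, seizures or a local injection.

Start with the reslicing, which takes minutes, and compare with a control brain prepared the same way. If the gap persists, record its distance from a clear landmark and cut coronal sections through it, including both hemispheres. Cresyl violet or NeuN will show whether neurons are missing, while GFAP and Iba1 will reveal any accompanying gliosis. Finish any rescanning before you cut, and keep spare unstained sections. I wouldn't report neuron loss from the scan alone.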